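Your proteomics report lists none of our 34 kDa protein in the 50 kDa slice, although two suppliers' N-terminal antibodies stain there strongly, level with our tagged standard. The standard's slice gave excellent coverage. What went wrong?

Probably nothing failed in the analysis. The standard's coverage shows we can detect your protein, so the 50 kDa band is most likely a cross-reacting protein. N-terminal antibodies can share a cross-reaction whoever supplies them, and tags can slow migration more than their mass predicts, so matching the standard doesn't establish identity. Your protein may be a fainter, lower band.

1. Blot a knockout or knockdown beside parental lysate with both antibodies, looking for any band that fades with both. A band that persists despite confirmed depletion probably isn't yours.
2. Run untagged, tagged and empty-vector transfections side by side. Send us the endogenous slice level with the untagged product, which may itself run well above 34 kDa.
3. Compare the immunogens and, if they overlap, try a C-terminal antibody. Abundant proteins in our 50 kDa list are candidate cross-reactants.

If the 50 kDa band does fade on depletion, your protein may be below our detection limit. Immunoprecipitate it and we can target the standard's best peptides.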